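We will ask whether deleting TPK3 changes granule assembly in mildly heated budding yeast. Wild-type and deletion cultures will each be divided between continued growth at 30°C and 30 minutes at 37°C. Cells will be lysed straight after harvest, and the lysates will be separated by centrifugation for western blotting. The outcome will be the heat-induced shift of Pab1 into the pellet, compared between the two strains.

**Choice of preparation.** Mild heat can leave a protein with foci in fixed cells but no enrichment in pellets from unfixed lysates. Tpk3-GFP behaves this way at 37°C, and measuring its recruitment would require crosslinking before lysis and live imaging. In this study, however, TPK3 is only the gene being deleted. The protein being measured is Pab1, whose enrichment at 37°C is detected in native pellets. We will therefore use native fractionation, since fixation is unnecessary and could introduce artefacts.

**Procedure and analysis.**

1. We will grow independent cultures of both strains to the same density and split each one. Every heated sample will thus have its own unheated reference.
2. After treatment, we will harvest, wash and lyse the cells in the cold, keeping handling times equal between strains.
3. We will clear lysates at 2,000 × g for 10 minutes at 4°C to remove unbroken cells and debris.
4. We will spin the cleared material at 10,000 × g for 10 minutes at 4°C and retain both pellet and supernatant.
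5. We will blot both fractions for Pab1 and Pyk1, using unsaturated exposures. Pyk1 is a cytosolic enzyme and should stay soluble. Preparations that fail this check will be repeated.
6. We will correct each band for the proportion of its fraction loaded and calculate the Pab1 pellet-to-supernatant ratio.
7. We will divide each heated ratio by its paired unheated ratio. We will then compare the logarithms of these enrichments between strains, treating each independent culture as one replicate.

**Interpretation.** Our conclusions will concern Pab1, because its behaviour cannot vouch for other granule proteins. We will report the difference in native Pab1 enrichment between strains, with its confidence interval, as the primary result.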